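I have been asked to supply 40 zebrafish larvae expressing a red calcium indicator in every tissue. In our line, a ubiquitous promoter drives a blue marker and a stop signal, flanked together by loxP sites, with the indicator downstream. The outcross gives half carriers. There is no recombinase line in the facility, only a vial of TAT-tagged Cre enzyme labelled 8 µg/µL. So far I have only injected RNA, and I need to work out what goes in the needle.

The amount of enzyme matters most. My RNA habits suggest 50–100 pg, but that much protein would leave the larvae blue. Each RNA molecule is translated repeatedly, while protein gets no top-up, which probably explains the gap. I need about 1 ng per embryo.

First, I will calibrate the needle to 1 nL. Dose in ng divided by volume in nL gives concentration in µg/µL, so I need 1 µg/µL. That morning I will add 2 µL of stock to 14 µL of ultrapure water on ice. Any doubt should push me towards 2 ng, because dropping to 0.5 ng leaves most larvae mosaic. Going up to 10 ng would make conversion dependable but cost about half the embryos.

Second, I will count eggs. Carriers needed equals larvae wanted divided by the product of the healthy fraction and the fully converted fraction. With a product near 0.65, I need about 62 carriers. I will allow 80, which means injecting 160 eggs, and keep extra siblings for uninjected and mock-injected controls.

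Third, I will inject into the cell at the one-cell stage. The tag does not make filling the chorion a workable shortcut.

Fourth, I will score at four days. Red signal alone proves little, since mosaics have it too. I want the indicator throughout and the blue gone. Healthy but patchy larvae mean I should double the dose, and clearly more death or malformation than in controls means I should reduce it.

The guidance rests on one commercial lot and one reporter, actual doses may be up to twice the nominal ones, and nobody has mapped where toxicity begins between 1 and 10 ng. As my locus is different, I will try 0.5, 1, 2 and 5 ng if eggs allow, and keep whichever yields the most healthy, fully converted larvae.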